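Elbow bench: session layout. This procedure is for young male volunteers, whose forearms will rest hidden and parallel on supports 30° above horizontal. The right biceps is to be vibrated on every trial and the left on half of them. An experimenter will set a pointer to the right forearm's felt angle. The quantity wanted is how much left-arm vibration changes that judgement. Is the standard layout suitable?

Each score comes from two pointer settings, one before vibration and one 30 seconds into it. With parallel forearms, adding left vibration shrinks the right arm's illusion by about 2–3°, roughly a fifth. Isolating one arm would call for turning the other outward to perpendicular, but here that influence is the target.

1. Keep the forearms parallel, because rotation would remove most of the effect.
2. Vibrate at 70–80 Hz and about 1 mm throughout, so that trials are comparable.
3. Subtract the mean left-on illusion from the mean left-off illusion, and report that as the interaction.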